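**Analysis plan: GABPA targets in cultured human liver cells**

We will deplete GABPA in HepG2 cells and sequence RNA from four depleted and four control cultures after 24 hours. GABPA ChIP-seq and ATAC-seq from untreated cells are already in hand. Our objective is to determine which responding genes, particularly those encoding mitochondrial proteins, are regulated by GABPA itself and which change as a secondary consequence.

**Rationale.** Absence of a peak will not define indirect regulation, because ChIP can fail at many occupied sites. Such failures favor start sites for one yeast factor and closed chromatin for some mammalian factors. Neither pattern can be assumed for GABPA, so we will measure recovery of independently mapped sites by start-site distance and accessibility.

**Classification.** We will first add high-quality public ChIP data to recover missed sites, then scan all promoters, including sequence just downstream of initiation. Responders with a promoter peak over a motif will be labeled likely direct, and those with neither likely indirect. Diffuse gene-body peaks will be discounted. Responders with only a motif will be reported as "possibly direct, binding unconfirmed," even when both datasets are negative.

**Follow-up.** Because motifs also arise by chance, candidates will undergo UV damage footprinting, which avoids crosslinking and antibodies, with proximal motifs taking priority. Replicated, targeted-capture CPD-seq will compare irradiated cells with irradiated naked DNA, and footprints must disappear upon depletion. Weak footprints may be missed. Motif mutation will test regulatory function.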